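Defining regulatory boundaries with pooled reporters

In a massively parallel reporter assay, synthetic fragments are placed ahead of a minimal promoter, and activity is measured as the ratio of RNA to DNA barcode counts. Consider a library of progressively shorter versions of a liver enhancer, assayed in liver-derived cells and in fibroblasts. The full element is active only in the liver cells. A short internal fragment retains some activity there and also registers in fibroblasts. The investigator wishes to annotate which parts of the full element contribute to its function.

Each activity value describes a fragment together with its particular spacing and junctions. A truncation brings vector DNA up against the core, whereas a substitution keeps the core in position among new neighbors. The two can give opposite results, so an active short fragment does not justify annotating the remainder as inert. Here the fibroblast signal adds to the doubt, because it shows that trimming has altered regulation.

Choose the shortest liver-specific fragment as the reference. In the next library, delete each flank alone and both together, and pair every deletion with length-preserving substitutions using two unrelated replacements. Add intermediate native truncations and the reversed core. Give each design several barcodes, confirm its presence in the DNA counts, and compare it with the reference and a promoter-only control in each cell type separately.

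If different replacements silence the element, annotate that flank as required in the substituted, full-length context, even though the core works alone. The frequency of such disagreement is not established, so it must be checked for each element.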